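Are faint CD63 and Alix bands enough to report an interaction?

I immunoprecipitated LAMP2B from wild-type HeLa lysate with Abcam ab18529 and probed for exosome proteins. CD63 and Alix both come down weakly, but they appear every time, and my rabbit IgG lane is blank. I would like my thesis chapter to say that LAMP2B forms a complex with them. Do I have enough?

Not yet. Although sold for LAMP2B, ab18529 can also precipitate substantial LAMP2A, which associates with CD63 and Alix. That would give repeatable faint bands beside a blank IgG lane.

Blot your eluate with anti-LAMP2A ab18528, since pan-LAMP2 antibodies cannot distinguish the isoforms. If LAMP2A is there, repeat the pulldown in cells with exon 9A knocked out, confirming that LAMP2B, CD63 and Alix remain in the input. Claim only partners that persist without LAMP2A and disappear without LAMP2B. The cross-reactivity evidence comes from one cell line, so testing your own lot matters.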